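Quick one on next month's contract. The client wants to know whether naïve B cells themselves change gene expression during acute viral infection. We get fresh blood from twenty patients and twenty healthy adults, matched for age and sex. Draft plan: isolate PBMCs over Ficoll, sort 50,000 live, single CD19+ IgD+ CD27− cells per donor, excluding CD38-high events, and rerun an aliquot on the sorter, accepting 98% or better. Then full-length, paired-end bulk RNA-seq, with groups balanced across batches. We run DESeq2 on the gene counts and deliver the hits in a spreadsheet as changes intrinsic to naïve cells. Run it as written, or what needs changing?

We have twenty matched donors per group, fresh cells and balanced batches, so replication and processing look sound, and 50,000 cells is ample. Interferon responses would be real changes in naïve cells, even though the stimulus comes from outside. What we are trusting is that 98% purity means the same cell population in both groups.

The rerun only tells us that events fall back inside our gates. Acute infection can greatly expand plasmablasts, each carrying far more RNA than a resting cell, so even slight carryover could create hits. Still, they would have to evade the IgD, CD27, CD38 and singlet gates, and should be rare. The harder case is cells that legitimately pass. IgD-positive, CD27-negative cells can include antigen-experienced and atypical cells, often CD21-low and CD11c-positive, which can expand during infection without being CD38-high. Findings on how much they contaminate this gate differ between labs, with some sorted samples looking largely clean. If they rose from 2% to 10% of our gate, their characteristic genes could rise about fivefold with no change in any resting naïve cell. Our purity check would look perfect, and DESeq2 would report the shift confidently.

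Gene counts alone cannot settle that, since activation genes could reflect either induction or admixture. Two more antibodies would remove much of the suspect population, at the cost of excluding some strongly activated naïve cells. Our full-length paired reads also contain independent evidence, because naïve cells should have essentially unmutated, unswitched immunoglobulin transcripts. Reading those costs only analysis time.

We should run it with two changes. Add CD21 and CD11c, sorting CD21-positive, CD11c-negative cells and stating that definition to the client. Then reconstruct immunoglobulin sequences from each donor's reads, withholding the label "intrinsic" from hits that track mutated or class-switched transcripts. Admixture is only a risk at this stage, but we can be reasonably sure the sorter check alone would miss it.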